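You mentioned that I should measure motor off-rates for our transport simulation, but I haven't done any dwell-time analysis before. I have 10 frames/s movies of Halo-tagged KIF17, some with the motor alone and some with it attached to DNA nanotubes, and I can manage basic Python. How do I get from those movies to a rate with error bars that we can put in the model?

Measure how long each motor stays on the microtubule, estimate the rate at which the signals disappear, and correct for bleaching.

1. Track the spots with TrackMate or trace kymographs, allowing gaps of one or two frames. Export each event's duration, movie and day, and check a few dozen by eye. Aim for at least 200 events per condition over three days.
2. Keep events lasting at least a cutoff, say 0.3 to 0.5 s, the same for both conditions. Exclude stuck aggregates and, for simplicity, motors already bound in the first frame.
3. Flag events as censored if the movie ends, or the motor leaves the field or reaches the microtubule end. They contribute time but no detachment.
4. Calculate `k_obs = n_uncensored / np.sum(durations - cutoff)`, summing over all retained events. This is the maximum likelihood estimate for a single exponential.
5. Check that assumption using `KaplanMeierFitter` from the lifelines package. Survival should be roughly straight on a logarithmic y axis, and clear curvature suggests multiple populations or states.
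6. Measure the bleaching rate the same way, using motors locked on microtubules with AMP-PNP under identical illumination. Then `k_off = k_obs - k_bleach`. If bleaching exceeds about a third of the observed rate, repeat with lower laser power.
7. Resample whole movies with replacement 1,000 times, including the bleaching movies, and recalculate. The 2.5th and 97.5th percentiles give your 95% interval. Compare days too, and if they differ by more than that, use the variation between days for your error bars.

Use the motor-alone value as the model's unloaded single-motor off-rate. If the nanotubes carry several motors, their rate describes the whole team letting go, so it is better used to test the simulation's output. Multiple dyes also make the simple bleaching subtraction invalid there, so track a nanotube label if you have one.

Even with one motor, a nanotube may lower the apparent off-rate despite negligible drag. It diffuses slowly, giving a detached motor time to rebind well within one frame. The merged runs still look exponential, so step 5 won't catch this, and a model that simulates rebinding would count it twice if given that rate. Report both rates, and if you need to test for rebinding, shorter nanotubes or higher salt should bring their ratio closer to one.

As a final check, velocity divided by the off-rate should roughly match the bleaching-corrected mean run length.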